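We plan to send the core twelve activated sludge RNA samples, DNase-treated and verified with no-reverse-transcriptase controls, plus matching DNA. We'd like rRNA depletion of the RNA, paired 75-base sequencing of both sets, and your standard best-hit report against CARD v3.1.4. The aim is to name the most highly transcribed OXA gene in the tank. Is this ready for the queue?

DNA carryover is normally our first question, but your treatment and controls address it.

What we would change is ranking database entries by the short reads that each wins. Anything entered under several names splits its own score, and can lose to a weaker competitor entered only once.

CARD v3.1.4 does this to OXA-4, which reappears in shortened form as OXA-33 and OXA-140. We would expect transcript reads to divide just as genomic reads do. If your sludge expresses OXA-4, our report could show several modest transcripts and put the wrong gene first. Retaining tied hits should reveal whether your reads are affected.

The sequencing can proceed, but please add allele resolution to the order. We will align the hit references against their families and pool each fully contained entry with its longer allele, keeping all candidates where several contain it. Strong signals for those two labels would nominate OXA-4, although OXA-1 is the name most people would reach for. We will assemble the matching DNA to establish the complete allele, check its distinguishing positions in both read sets, and rank transcription after counting each RNA read once against the full-length genes and correcting for length.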